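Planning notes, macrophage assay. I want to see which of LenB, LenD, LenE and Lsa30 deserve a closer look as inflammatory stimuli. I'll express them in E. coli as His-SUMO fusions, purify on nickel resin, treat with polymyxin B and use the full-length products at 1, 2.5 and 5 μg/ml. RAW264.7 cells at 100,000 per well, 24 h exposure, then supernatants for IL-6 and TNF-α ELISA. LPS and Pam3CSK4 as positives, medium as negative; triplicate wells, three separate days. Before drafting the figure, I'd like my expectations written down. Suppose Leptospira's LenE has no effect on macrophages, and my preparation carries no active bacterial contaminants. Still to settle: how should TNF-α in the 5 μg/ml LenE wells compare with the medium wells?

RAW264.7 cells release some TNF-α at rest and much more when receptors such as TLR4 or TLR2 are engaged. The ELISA reports what accumulates over 24 h, so medium wells should give a low but probably measurable reading.

With LenE inert and no active contaminants, the main thing left in the well is the uncleaved His-SUMO tag. Could that stimulate the cells? It is a small, soluble domain with no recognised activity as a macrophage agonist, and 5 μg/ml of fusion supplies only roughly 0.1 μM. I have no good reason to expect a response from it. Traces of polymyxin B and well-diluted buffer should also have little effect.

I therefore expect TNF-α in the 5 μg/ml LenE wells to match medium, within ordinary well-to-well and day-to-day scatter, with no trend across 1, 2.5 and 5 μg/ml. IL-6 should also stay at baseline, possibly below detection, while LPS and Pam3CSK4 raise TNF-α many times over. For the figure, I'll plot each day's triplicate mean, giving n = 3.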